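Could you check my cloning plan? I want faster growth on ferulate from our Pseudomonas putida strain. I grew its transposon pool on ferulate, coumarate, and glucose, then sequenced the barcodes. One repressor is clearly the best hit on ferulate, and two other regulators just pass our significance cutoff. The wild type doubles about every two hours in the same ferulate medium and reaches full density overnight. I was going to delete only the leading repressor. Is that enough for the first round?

A hasty redesign around double deletions would add cloning to solve a problem your experiment does not show. Your single deletion is the right first step.

A leading score becomes misleading when the parent cannot use the substrate. Nearly the entire pool then stands still, and a mutant that barely divides can become hugely enriched. In that setting it is worth finding a second repressor and building the double alongside both singles. Your wild type, however, doubles every two hours on ferulate. The pathway already operates, and your top mutants gained ground against competitors that were growing well.

Here is how I would proceed.

1. Check that several independent insertions in the repressor agree, and that the enrichment appears in replicate cultures. Look at both insertion orientations, since a cassette can alter the expression of neighboring genes.

2. Compare the ferulate score with the glucose score. A similar benefit on both would suggest a general advantage in your culture conditions.

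3. Read the score in the ordinary way. Fitness is approximately log2(final abundance/initial abundance), with the typical gene set to zero. Each unit therefore represents about one extra doubling over the experiment, added to the growth that the typical mutant achieved.

4. Make an in-frame deletion of the leading repressor and confirm it by sequencing. Leave the two marginal regulators on file.

5. Grow the deletion and the wild type from matched precultures in replicate on ferulate, coumarate, and glucose. Record lag, rate, and final density. A shorter lag can also produce enrichment, and the other substrates will reveal any cost of the deletion.

6. Measure ferulate disappearance in the medium you intend to use, to confirm that better growth comes with faster consumption.

If the deletion gives the improvement you need, adopt it and move on.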